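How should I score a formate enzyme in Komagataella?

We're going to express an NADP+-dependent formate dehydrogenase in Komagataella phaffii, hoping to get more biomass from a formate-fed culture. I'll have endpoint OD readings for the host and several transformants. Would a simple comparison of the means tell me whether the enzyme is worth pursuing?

**Best answer:** An endpoint OD reflects whichever constraint stops growth, so better NADPH supply can go unseen while something else holds cells back. In one evolved Yarrowia lipolytica lineage, at low density on 300 mM formate, oxidative stress does this. The enzyme alone achieves nothing, but an antioxidant that doesn't benefit the parent lets it roughly double OD. That isn't established for Komagataella, so test for it.

Set up replicate cultures of the host and three or more independent transformants, each with and without 10 mg/L butylated hydroxytoluene (BHT). Dilute a 10 g/L acetone stock a thousandfold while vortexing, and match the acetone in controls.

Calculate R = transformant OD / host OD within each treatment. The benefit was masked if R exceeds one with BHT and rises by more than replicate variation. Better growth with unchanged R is just general stress relief.

Measure reactive oxygen species (ROS) across the same groups. Findings vary between labs: more NADPH lowers ROS in several microbes but raises peroxide in Aspergillus nidulans. Use 20 µM dichlorofluorescin diacetate for 30 minutes, then read fluorescence per OD at 485 nm excitation and 535 nm emission. Glycerol plus formate can supply more cells if needed. You'll learn whether ROS shifts, though not why.

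Then decide:

- If the enzyme is absent or inactive, fix or abandon it.
- If it meets your prediction unaided without raising ROS, keep it.
- If BHT neither aids transformant growth nor takes their ROS clearly below the untreated host's, change protection. A six-hour preculture exposure to 10 µM menadione helps engineered Yarrowia.
- If ROS drops that low but they still don't beat the protected host, examine enzyme flux, ATP supply and assimilation.
- If they win only when protected, keep the enzyme and try overexpressing your counterpart of Yarrowia's SOD3 superoxide dismutase or GSR1 glutathione reductase. Recheck ROS in the combination, and judge it on dry weight per formate consumed.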